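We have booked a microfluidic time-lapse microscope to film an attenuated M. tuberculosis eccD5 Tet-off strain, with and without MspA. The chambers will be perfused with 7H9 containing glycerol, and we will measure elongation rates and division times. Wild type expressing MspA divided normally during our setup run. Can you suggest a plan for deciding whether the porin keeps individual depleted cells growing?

Start with what goes into the syringes. Ordinary 7H9 carries enough zinc, and separately enough copper, to inhibit the conditional porin strain. Even with copper omitted, you could score metal-inhibited cells as unrescued. Your setup run would miss this because wild type tolerates both with MspA present.

Build the perfusate from individual 7H9 components, excluding copper, zinc and iron, with 0.5% glycerol, 0.01% tyloxapol and no albumin or Tween. Budget for slower divisions. If necessary, bring back iron as 40 mg/L ferric ammonium citrate, which does not cause this inhibition.

Film unrepressed porin and vector cells first, under the same antibiotics. Slower porin cells suggest metals even at this stage. Next, load washed cells depleted for three days with 100 ng/mL anhydrotetracycline, keeping the drug in the feed. Rescued cells should elongate like unrepressed controls, while depleted vector cells and glycerol-free chambers stall. Use companion cultures to confirm EccD5 depletion and retention of the lipid PDIM.

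The evidence comes from limited batch-culture work, so test each metal under flow at its 7H9 concentration.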